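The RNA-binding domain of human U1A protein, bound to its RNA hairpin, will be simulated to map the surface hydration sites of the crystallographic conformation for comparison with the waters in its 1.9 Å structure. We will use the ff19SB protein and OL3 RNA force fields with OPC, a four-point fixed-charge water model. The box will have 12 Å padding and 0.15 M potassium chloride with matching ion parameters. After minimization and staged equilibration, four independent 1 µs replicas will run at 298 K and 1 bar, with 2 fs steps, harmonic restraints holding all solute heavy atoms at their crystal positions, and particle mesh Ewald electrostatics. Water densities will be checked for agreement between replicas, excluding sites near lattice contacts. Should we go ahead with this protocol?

Restraining every solute heavy atom has the largest influence on what this map will mean. It suppresses side-chain and loop motion, so hydration peaks will be sharper than around a flexible complex, and sites belonging to other conformations will be absent. That would matter for a description of hydration in solution. Here the target is the crystallographic conformation, and the restraints keep the surface aligned with the experimental waters while preventing force field drift in the RNA.

A dense peak could also come from a water trapped during setup. Surface waters generally exchange in picoseconds to nanoseconds, so even a site with a 10 ns residence time turns over about a hundred times per replica. Sealed cavities at the protein and RNA interface could equilibrate more slowly, but the aim is surface hydration, and four independent runs provide a suitable test of its convergence.

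Potassium could obscure a real water site by occupying it near the phosphates. At 0.15 M there is roughly one ion pair per 370 waters, although cations will accumulate around the RNA. Potassium contacts are mostly brief compared with a microsecond, and parameters matched to OPC limit artificial sticking, so widespread displacement is unlikely. The same salt gives a screening length near 8 Å, while the padding leaves about 24 Å between periodic copies, enough to keep their hydration shells well apart.

On the experimental side, a water may be ordered by a neighbouring molecule in the crystal, which would make its absence from the simulation look like a failure. Excluding lattice contacts deals with this. A 1.9 Å structure also omits weakly ordered waters, so some unmatched simulated peaks are normal and do not undermine comparison of the well-defined sites.

None of these concerns is likely to compromise the stated aim, and the force fields, water model and time step are compatible. The protocol can go ahead as planned, with high confidence.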